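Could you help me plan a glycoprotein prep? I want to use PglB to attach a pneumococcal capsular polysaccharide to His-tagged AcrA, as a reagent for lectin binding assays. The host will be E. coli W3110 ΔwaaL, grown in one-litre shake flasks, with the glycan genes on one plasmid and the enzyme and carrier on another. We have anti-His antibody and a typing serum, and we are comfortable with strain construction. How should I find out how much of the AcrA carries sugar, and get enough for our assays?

Start with a small culture of the host you have. Deleting waaL alone is enough for some combinations. PglB with Francisella O-antigen, for example, can glycosylate most of the carrier CmeA in such a strain.

However, don't scale up on the assumption that a host making no O-antigen cannot interfere. W3110 retains the O-antigen genes wbbH-wbbL, which suppress PglL transfer of Klebsiella O2 polysaccharide. There, removing them can lift the glycosylated share from about a tenth to about nine tenths. That benefit isn't established for your enzyme and glycan, so work in this order.

1. Induce your complete strain alongside a control lacking PglB. The control shows where unmodified AcrA runs and which bands are background.
2. Run whole-cell lysates on an anti-His Western blot. Keep every band unsaturated, since a clipped unmodified band makes glycosylation look better than it is.
3. Find the PglB-dependent ladder above that band. Calculate conversion as ladder signal divided by the sum of ladder and unmodified signals. This number decides what happens next. If most of the AcrA is glycosylated, you can skip the remaining steps.
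4. If conversion is low, use your typing serum to confirm that the cells make the polysaccharide, with cells lacking the glycan plasmid as a negative control. Restore synthesis first if it is missing.
5. If the glycan is present, try deleting the five genes from wbbH through wbbL. This takes a single additional lambda Red knockout.
6. Grow the new strain beside its parent with identical plasmids and induction. Measure both conversion and yield per litre, because a larger modified fraction need not mean more product.
7. Should conversion remain poor, examine glycan supply and transferase expression first. Weak PglB expression gives minimal glycosylation.

If the first blot shows mostly conjugate, make your reagent in the present host. If it leads you to the knockout, use whichever strain wins the comparison.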